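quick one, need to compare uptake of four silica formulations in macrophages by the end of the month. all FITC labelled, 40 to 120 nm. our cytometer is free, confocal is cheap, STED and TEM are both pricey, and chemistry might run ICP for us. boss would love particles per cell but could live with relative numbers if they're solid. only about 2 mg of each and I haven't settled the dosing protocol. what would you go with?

I'd use flow cytometry, corrected for each formulation's brightness, with a small confocal check that the particles are inside. That should give solid relative numbers this month using well under 1 mg of each.

1. Measure fluorescence per µg for each formulation from a dilution series in the same buffer, since labelling can differ severalfold. Check a spin filtrate for free dye and, if possible, run DLS in medium.
2. Pilot 10, 25 and 50 µg/mL for 1 and 4 hours, with about 150,000 cells in 0.5 mL per well of a 24-well plate. Sonicate stocks, dilute just before dosing and keep serum constant at about 10%. Without serum, silica can form large clumps on cells even when DLS looks fine. Choose a condition where signal is still rising and viability exceeds 90%.
3. Run all four together in duplicate on three separate days, with untreated cells and 4 °C controls for surface binding. At 25 µg/mL, the pilot and main runs use about 250 µg of each.
4. Wash three times, detach gently and collect 10,000 live singlets. Read before and immediately after adding about 0.1% trypan blue to quench external FITC.
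5. Subtract the untreated median from each quenched median, then divide by fluorescence per µg to get relative mass uptake.
6. Take confocal z-stacks with a membrane stain at your chosen condition, ideally before the main runs. If you see surface clumps, which could skew the ranking, try a lower dose.

The main trap is that FITC dims in acidic lysosomes, so different trafficking can look like different uptake. In the pilot, read a split sample after ten minutes in 20 mM ammonium chloride. If the signal rises, include it in your reading buffer throughout.

For particles per cell, ask chemistry now about silicon ICP and freeze washed, counted pellets in plastic tubes, including untreated blanks. Treat the result as an estimate, since it includes surface particles and depends on diameter and density. Equal masses contain 27 times more 40 nm than 120 nm particles, so rankings by mass and number may differ.

I'd skip STED, and pay for TEM only if subcellular location becomes important.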